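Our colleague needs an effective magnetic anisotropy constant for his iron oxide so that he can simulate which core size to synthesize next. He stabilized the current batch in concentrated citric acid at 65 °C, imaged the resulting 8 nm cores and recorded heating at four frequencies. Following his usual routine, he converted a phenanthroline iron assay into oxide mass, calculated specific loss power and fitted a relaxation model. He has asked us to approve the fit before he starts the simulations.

The fit should wait until the mass behind its input values has been measured magnetically. The model describes heat per gram of magnetic cores, whereas his assay also counts complexes and fragments under about 3 nm produced by citric acid etching. These give negligible heat and can account for roughly half the iron.

Every specific loss power (SLP) would then be too low by the same factor, so the frequency series could still look smooth. The fit may absorb the shortfall into the anisotropy constant and point him toward the wrong core size. We recommend the following revision.

1. He should seal a known volume of the very fluid he heated, freeze it at 250 K and acquire a magnetization curve reaching about 5 T.
2. After removing the diamagnetism of water and holder, he should extrapolate the high-field line to zero field. This yields the spontaneous moment m₀ without the paramagnetic signal present in the last data point.
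3. He should adopt a bare-core specific magnetization σ near 50 A·m²/kg, appropriate to his imaged size, and use a consistent value in the model. Using bulk magnetization would push SLP too high.
4. He can then calculate the magnetic oxide concentration, c = m₀/(σ × aliquot volume).
5. At each frequency, he should obtain power from heat capacity × dT/dt with background and loss corrections, then divide by c × heated volume, converted to grams.
6. His existing assay gives the cross-check F = 0.70c/(total iron concentration). A citrate-free dispersion of these particles should return about one, and failure would send him back to σ and the calibrations. A small F should coincide with a rising high-field curve and an upturn in field-cooled magnetization at low temperature.
7. He should refit across the plausible range of σ and see whether the preferred core size changes, documenting σ, F, amplitudes and frequencies.

Simply doubling the old values would be unsound because the extent of etching depends on the preparation. If F proves close to one, his original inputs can stand.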